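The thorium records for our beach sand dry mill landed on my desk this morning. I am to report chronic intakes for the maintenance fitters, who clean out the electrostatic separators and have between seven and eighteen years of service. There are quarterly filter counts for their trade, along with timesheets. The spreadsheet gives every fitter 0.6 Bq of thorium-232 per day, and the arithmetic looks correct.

Get the fitters' urine measured before signing anything, because a trade's air average can fall severalfold short of individual intake. Their recorded exposure predicts roughly 0.1 mBq/day, which ICP-MS can detect. I will average repeated 24-hour collections, subtract background from unexposed controls, and divide by ICRP-predicted excretion for 1 Bq/day over each career, assuming Type S absorption and our measured particle size. That gives Bq/day to set against air records for the same years. If the disagreement survives varying the model assumptions, I will check sampler efficiency, grouping and breathing rate, and reassess each fitter.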